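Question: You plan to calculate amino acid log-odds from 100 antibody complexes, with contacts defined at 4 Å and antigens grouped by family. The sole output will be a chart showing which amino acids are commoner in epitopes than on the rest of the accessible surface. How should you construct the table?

Model answer: Choosing a reference set can remove a large difference between groups. That is costly when a score will later be tested on its ability to exploit the difference. Thus an epitope predictor judged over all residues needs buried residues in its background, since it relies on surface-versus-core composition, which an exposure term cannot fully restore.

Here, however, nothing is predicted or ranked. The quantity requested is itself a comparison between two kinds of surface, and including cores would answer another question.

Use the usual exposed background. Apply one stated accessibility cutoff, such as 5%, to both groups, down-weight redundant sequences, add pseudocounts, and plot the log of each epitope frequency divided by its non-epitope surface frequency.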